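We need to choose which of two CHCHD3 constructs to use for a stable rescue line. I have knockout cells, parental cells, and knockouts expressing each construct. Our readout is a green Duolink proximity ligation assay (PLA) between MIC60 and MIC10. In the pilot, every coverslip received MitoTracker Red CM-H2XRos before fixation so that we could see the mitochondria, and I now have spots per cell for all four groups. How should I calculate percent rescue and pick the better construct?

Get counts from cells without MitoTracker before you rank the constructs. The dye can reduce the number of PLA spots detected, and its uptake depends on membrane potential. A construct that restores potential could therefore take up more dye and look worse than it is. Evidence for the loss is thin, and its size and cause are unknown, so no standard factor can correct your pilot.

1. In each independent experiment, seed a counting set and a localization set for all four groups.
2. Keep dye off the counting set and its negative controls. Include primary antibody omission and, ideally, cells lacking MIC60 or MIC10.
3. Load the live localization set with 500 nM MitoTracker for 30 minutes.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Process them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
5. Acquire whole-cell z-stacks of the counting set and make maximum projections. Apply a common threshold chosen from the negative controls, and divide total spots by nuclei.
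6. Confirm mitochondrial location in single planes of the stained set, because projections can create false overlap. Exclude these cells from the counts.
7. Measure mitochondrial volume per cell in the stained set. If potential differs among the lines, use immunofluorescence on additional coverslips to measure mitochondrial area instead.
8. Using the dye-free spots per cell from each experiment, calculate percent rescue as 100 × (construct − knockout) / (parental − knockout). This requires a clear gap between parental and knockout cells.
9. If content differs, repeat the calculation using mean dye-free spots per cell divided by mean mitochondrial content per cell, and report both versions.

Choose the construct that consistently comes closest to parental values with correctly located spots. If its advantage disappears in step 9, it may simply be restoring the amount of mitochondria.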